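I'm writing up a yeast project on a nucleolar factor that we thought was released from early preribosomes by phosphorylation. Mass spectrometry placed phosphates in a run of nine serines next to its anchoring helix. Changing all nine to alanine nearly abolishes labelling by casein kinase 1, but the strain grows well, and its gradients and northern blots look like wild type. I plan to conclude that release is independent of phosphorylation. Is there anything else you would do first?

Hold that conclusion until you have tested smaller substitutions. Nine changes beside the anchoring helix could loosen the factor enough that it does its job and drops off without the kinase. That would produce your results even if the native protein needs phosphorylation to leave.

Pick the conserved or mapped serines lying at intervals of three residues and replace just those with alanine. At the same time, make overlapping pairs from that set, the set plus one neighbour, the other serines alone, and a glutamate version of the set. Repeat your growth tests, gradients and northerns with wild type and the nine-site strain alongside.

Concentrate on the variant that remains most heavily on preribosomes. A real block should also delay processing, and glutamates should relieve it if they mimic phosphate adequately. If that variant labels better than your healthy nine-site protein, bypass becomes likely. Deplete the kinase and ask whether the nine-site protein still leaves while wild type stays bound. That test is worthwhile because this explanation has only narrow, indirect support so far.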